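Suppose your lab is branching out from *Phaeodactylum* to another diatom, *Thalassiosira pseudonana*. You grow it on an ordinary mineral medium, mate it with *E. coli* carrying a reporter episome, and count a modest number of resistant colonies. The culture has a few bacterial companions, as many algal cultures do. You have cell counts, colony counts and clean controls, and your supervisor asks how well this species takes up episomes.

Calling it a poor recipient could blame the species for its diet. Remember that *Phaeodactylum*, grown beforehand on ½×L1 agar plus 5% LB, gives around twice the cells and twice the exconjugants per cell, even with some bacteria present. We cannot assume that carries over, so you test it. Grow your new diatom for four days with and without 5% LB, and make sure bacteria haven't taken over. Count each harvest, equalise the densities, and mate both with one donor batch. Keep the LB if it helps, and then answer your supervisor.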